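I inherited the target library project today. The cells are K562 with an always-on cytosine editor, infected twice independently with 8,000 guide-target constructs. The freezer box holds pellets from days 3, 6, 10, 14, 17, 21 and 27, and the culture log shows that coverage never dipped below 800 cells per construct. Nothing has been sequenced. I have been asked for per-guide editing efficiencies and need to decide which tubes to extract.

Ordinarily I would extract the last pellets, reasoning that permanent edits only accumulate, but that assumes edited cells keep pace with their neighbors. If the editor burdens them, week four could give me less editing and worse replicates. The good coverage only reassures me about random drift.

So I'll sequence the whole box, expecting to use days 10–17. That expectation has a narrow basis, and my own data must confirm it. After dropping guides below 100 reads in any compared sample, I'll graph mean C-to-T editing at positions 4–8 and work out correlations between replicates and between dates. I want an unbroken stretch that is high and consistent. Days 21 and 27 stay only if neither editing nor agreement sags.

Across that stretch, I'll total edited reads and divide by total reads, per guide, position and infection. That still leaves me just two replicates. I'll inspect their correlation and mean squared differences before combining them. Day 3 DNA, read across guide and target, will give the correctly paired fractions I must divide by to allow for recombination.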